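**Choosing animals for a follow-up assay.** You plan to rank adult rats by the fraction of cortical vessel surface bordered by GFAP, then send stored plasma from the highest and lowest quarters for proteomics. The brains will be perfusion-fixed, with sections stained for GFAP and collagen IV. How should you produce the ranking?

Most people would threshold collagen IV and score the surrounding GFAP. In perfusion-fixed adult rat cortex, however, GFAP-rich stretches very often carry little or no collagen IV signal, despite pepsin retrieval. Your ranking would omit them, with uncertain effects on the order.

Look for gaps by co-staining spare sections with an endothelial marker that survives retrieval unbroken. If they appear, first try an independent vessel mask, verifying its continuity and GFAP preservation in your rats. In mice, tomato lectin labels incompletely and fluorescent gelatin lowers GFAP-positive area. Select the plasma samples once the mask passes.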